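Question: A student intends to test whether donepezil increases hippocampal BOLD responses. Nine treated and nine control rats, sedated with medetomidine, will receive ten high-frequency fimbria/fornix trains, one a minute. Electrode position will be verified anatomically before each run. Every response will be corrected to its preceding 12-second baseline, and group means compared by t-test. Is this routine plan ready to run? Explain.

Model answer: Misplaced electrodes are the first thought, but position is checked in every rat. Less secure is the treatment of each group as a single population. When a stimulus triggers an extra process in only some individuals, the mean depends on how often it is triggered, and the variance grows.

In this system, about one rat in two shows a prolonged first hippocampal response, probably caused by afterdischarges. Its late responses are also larger, even after baseline correction. A chance surplus of such rats on donepezil would mimic enhancement, while a surplus among controls could conceal it.

The plan therefore needs a classification step before averaging. The student should label sessions blind, by whether the first response returns promptly to the initial baseline, then compare treatments within class using each rat's mean of trains five to ten. Group sizes should allow for only about half falling into each class. Class counts and the all-rat comparison must also be reported, in case donepezil changes how often prolonged responses occur.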